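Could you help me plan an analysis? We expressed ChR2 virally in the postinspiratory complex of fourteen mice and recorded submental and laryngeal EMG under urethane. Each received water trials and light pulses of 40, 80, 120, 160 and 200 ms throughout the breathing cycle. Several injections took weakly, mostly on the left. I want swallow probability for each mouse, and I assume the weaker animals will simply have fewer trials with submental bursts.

Your weaker mice may burst clearly on both channels without swallowing. Sparse, lopsided expression can recruit both muscle groups in reversed order. Calling that a swallow inflates your probability, and calling it laryngeal activation hides the abnormality.

First, calculate lag as laryngeal peak time minus submental peak time, confirming that water swallows give positive values. Next, check whether bursts outlast the 40 ms pulses, and regress burst duration on pulse duration for each mouse and pattern. Then assign four labels, flagging doubtful trials.

- Swallows have a positive lag, outlast short pulses and give a slope near zero, even if they are smaller than water swallows.
- Atypical mixed responses show clear bursts on both channels, have a negative lag, stay within the pulse and lengthen with it.
- Laryngeal activation follows the pulse but is mainly laryngeal.
- Silent trials count as no response.

Finally, count transfected neurons per side, blind to the EMG, and compare response type with total and asymmetry. Report atypical mice separately, treating the link to expression as provisional because the evidence is thin.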